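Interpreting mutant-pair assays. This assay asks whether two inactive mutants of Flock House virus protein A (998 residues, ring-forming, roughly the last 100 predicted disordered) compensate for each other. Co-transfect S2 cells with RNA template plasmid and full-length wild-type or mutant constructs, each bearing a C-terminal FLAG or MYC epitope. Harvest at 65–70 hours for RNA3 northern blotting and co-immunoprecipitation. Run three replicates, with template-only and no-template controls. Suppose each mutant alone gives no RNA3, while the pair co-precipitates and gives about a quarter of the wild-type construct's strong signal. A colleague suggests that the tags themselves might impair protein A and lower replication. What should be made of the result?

The two mutants complement each other, restoring RNA3 production to about a quarter of the tagged wild-type level. The tags do not undermine that conclusion.

The wild-type construct also carries a C-terminal epitope, and it gives a strong signal. Tagged protein A can therefore fold, reach its membrane, assemble and copy RNA. This is what its structure would lead one to expect: FLAG and MYC are only about eight and ten residues long, and they sit at the end of roughly 100 residues predicted to be disordered, where they are unlikely to disturb the catalytic domains or the contacts that form the ring.

A modest cost relative to untagged protein remains possible, but the reference construct would share it, so it would largely cancel in the comparison. To explain the pattern, a tag would have to abolish activity in each mutant alone, spare the wild type, and then permit activity when the two tagged mutants were combined. A general impairment would lower replication, whereas the key observation is that RNA3 appears where neither construct alone produces any.

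Partial recovery also needs no special explanation. If the mutants are equally abundant and assemble randomly, only about half of neighbouring subunit pairs will contain one of each, and every subunit still carries a defect. Some cells will also receive unequal amounts of the two plasmids. A signal well below wild type is therefore reasonable, although its exact size does not specify the arrangement of subunits.

Report the result as partial complementation, at about 25% of tagged wild type. Together with the co-precipitation, it supports mixed protein A complexes in which each mutant supplies a function that the other lacks.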